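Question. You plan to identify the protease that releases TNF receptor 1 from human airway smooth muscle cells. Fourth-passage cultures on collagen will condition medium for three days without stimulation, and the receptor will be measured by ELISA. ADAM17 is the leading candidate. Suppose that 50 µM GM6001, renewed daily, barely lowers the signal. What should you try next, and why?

Model answer. The candidate is being judged solely by whether a drug stops a slow, spontaneous process. Such a test gives the same result when the enzyme is uninvolved as when the drug fails to suppress its contribution.

In vascular smooth muscle, GM6001 and BB-94 can leave days of FAS shedding largely intact although it depends on ADAM17. Nobody knows why. For another receptor in airway cells this is only a suspicion, but moving to the next protease could mean abandoning the right one.

The inhibitor result cannot exclude ADAM17, so the next experiment is stable knockdown. Use two independent lentiviral shRNAs, with non-targeting, empty-vector and untransduced controls. Confirm depletion by western blot at both ends of a 72-hour collection, and normalize the ELISA to cell number. In parallel, overexpress TIMP-1, TIMP-2 and TIMP-3 separately, checking caspase-3 for cell death. Inhibition by TIMP-3 alone would support ADAM17. Retain the candidate if both shRNAs reduce release, and reject it as a major contributor only if strong depletion leaves release unchanged, with a confidence interval excluding a meaningful fall.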